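Injecting pectate lyases into leaves is meant to reveal which of these enzymes best breaks down plant cell walls. Their preferred acidities differ widely, however, and in a common neutral buffer a powerful acid-loving enzyme may hardly soften the leaf.

Lifespan assays on flies in sealed wells have a similar weakness. Weekly plate changes suit one strain while others die early, probably through accidents with condensed water. In each case, a uniform procedure penalises whichever candidate it fits worst.

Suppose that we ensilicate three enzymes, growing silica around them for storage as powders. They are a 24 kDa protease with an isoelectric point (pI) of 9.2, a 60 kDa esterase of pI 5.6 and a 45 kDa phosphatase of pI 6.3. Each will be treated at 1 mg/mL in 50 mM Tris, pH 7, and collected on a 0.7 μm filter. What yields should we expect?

Here too, unlike candidates get one treatment, with Tris in place of the leaf buffer or the weekly change. Tris suits basic proteins, so expect powder from the protease. The other two may give almost none, probably because they attract negatively charged silica poorly, and could be written off needlessly.

We want powder rather than a fair ranking, so each enzyme may have its own buffer. Glycine can give nearly complete capture of acidic and near-neutral proteins, but the evidence is narrow and pI is only a guide. Test first:

1. Set up 1 mL trials in 50 mM glycine at pH 7.4, in Tris, and in Tris with 20 mM calcium chloride, including protein-free blanks. Avoid magnesium, which can give precipitate while leaving most protein behind.
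2. Add prehydrolysed tetraethyl orthosilicate at 1:50. Monitor the pH, since glycine barely buffers here.
3. After one hour, spin at 14,500 × g and wash with water.
4. Assay the supernatant and wash, and scale up whichever condition leaves least protein in them.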